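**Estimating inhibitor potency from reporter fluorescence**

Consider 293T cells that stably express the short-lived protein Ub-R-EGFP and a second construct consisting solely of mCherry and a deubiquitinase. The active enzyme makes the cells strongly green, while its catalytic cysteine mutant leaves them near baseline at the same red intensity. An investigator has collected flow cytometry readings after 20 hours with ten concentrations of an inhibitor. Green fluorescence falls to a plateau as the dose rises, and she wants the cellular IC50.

An ordinary dose-response analysis is appropriate. Reporter assays of this kind can mislead when a high-affinity nanobody holds the enzyme on the reporter, because the bound fusion can prevent degradation without catalysis. Inhibitors then seem ineffective, and the tether must be weakened by an interface mutation. Here the enzyme carries only mCherry, so there is no tether to weaken. The dim catalytic mutant also confirms that rescue depends on activity. Since the free enzyme already gives a strong signal, recruitment is unnecessary.

The investigator should gate live, single, mCherry-positive cells consistently and divide mean EGFP at each dose by the untreated mean. She then fits a four-parameter logistic curve, where c is concentration and h is the slope:

Response = bottom + (top − bottom)/(1 + (c/IC50)^h)

She reports the IC50 with its uncertainty across independent repeats. Routine checks of viability, mCherry and a second deubiquitinase help exclude nonspecific effects. The result describes cellular inhibition on a reporter degraded through K48-linked chains and need not match potency against purified enzyme.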